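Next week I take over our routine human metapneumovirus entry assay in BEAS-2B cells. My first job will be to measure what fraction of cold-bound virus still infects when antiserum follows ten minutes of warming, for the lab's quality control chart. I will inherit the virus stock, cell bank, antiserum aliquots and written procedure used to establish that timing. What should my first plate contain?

I need matched wells with and without antiserum after ten minutes, because their ratio of foci is the number for the chart. I'll also include the usual unwarmed pair to confirm neutralization. Timing would need fresh work if it came from another antibody, virus or assay, where it might fall well short of half-escape. Nothing has changed here, and in BEAS-2B cells most bound infectious metapneumovirus escapes antiserum within ten minutes. I'll keep that interval and run both pairs in triplicate.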